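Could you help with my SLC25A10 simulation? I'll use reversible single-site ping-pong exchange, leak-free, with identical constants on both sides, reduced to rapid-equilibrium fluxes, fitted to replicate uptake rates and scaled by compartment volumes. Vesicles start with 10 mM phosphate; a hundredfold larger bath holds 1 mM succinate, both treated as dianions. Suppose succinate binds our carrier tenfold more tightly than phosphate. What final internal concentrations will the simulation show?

Each modelling step can be checked for effects beyond its intended purpose. The leak-free ping-pong mechanism enforces one-for-one exchange, because the empty carrier cannot reorient. Total internal substrate therefore stays at 10 mM. Treating both substrates as dianions makes exchange electroneutral and removes any dependence on voltage or pH. Volume scaling conserves mass, but also means that exported phosphate accumulates in the bath and competes for re-entry. Vesicle surfaces and buffers contribute nothing unless they are written into the equations.

The rapid-equilibrium reduction and fitting could be a concern if they let forward and reverse parameters violate detailed balance. Here, identical constants on both sides prevent that. Net flux is proportional to external succinate times internal phosphate, minus internal succinate times external phosphate, with the same coefficient multiplying both products. Fitting changes that coefficient and the saturation terms, but cannot move the point of zero flux. The tenfold affinity preference cancels for the same reason, since succinate is favoured equally on both faces.

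At equilibrium, the inside-to-outside ratios of the two substrates must therefore match. If x is internal succinate in mM, internal phosphate is 10 − x, bath phosphate is x/100 and bath succinate is 1 − x/100. Setting the two products equal gives x²/100 = (10 − x)(1 − x/100), which simplifies to 110x = 1000.

The simulation will settle at about 9.09 mM succinate and 0.91 mM phosphate inside, with about 0.909 mM succinate and 0.091 mM phosphate in the bath. Both substrates end up tenfold more concentrated inside, and net flux is zero. Tighter succinate binding affects the time course, but not these final concentrations.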